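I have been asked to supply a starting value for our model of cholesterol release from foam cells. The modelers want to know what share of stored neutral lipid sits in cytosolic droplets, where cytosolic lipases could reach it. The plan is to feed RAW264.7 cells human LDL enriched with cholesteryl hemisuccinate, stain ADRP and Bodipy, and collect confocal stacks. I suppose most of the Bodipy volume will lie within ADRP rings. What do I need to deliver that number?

Above all, I need LAMP-2 in the same cells. With this loading, ADRP forms convincing rings, yet the cells fill with large deposits inside LAMP-2-ringed endolysosomes. Storage is likely mainly endolysosomal, so treating all ringed lipid as droplets could hand the model far too large a cytosolic pool. Results vary between labs, so I have to see what our own cells do.

I will load for 48 hours at 300–400 µg LDL protein/ml. Acetylated LDL will be my droplet control, since it gives ADRP rings without LAMP-2 rings, and native LDL will be my baseline. Serum stays in, because bench experience says native LDL otherwise loads these cells heavily. Hemisuccinate is toxic, so I will track viability.

Next I will co-stain ADRP, LAMP-2 and Bodipy, using one permeabilization that I have confirmed preserves all three. Separate coverslips treated with saponin and isopropanol would not be comparable, since each treatment could favor a different population.

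In single confocal slices, I will draw intensity profiles across the deposits. LAMP-2 peaks on both sides of a Bodipy core indicate an endolysosome. If ADRP shares those rings, it is unreliable alone in our cells. If it rings different structures, I have two populations to measure.

For scoring, my first attempt will be to set a LAMP-2 threshold that leaves the acetylated LDL droplets negative, and accept only ADRP-positive, LAMP-2-negative structures as droplets. For each cell, I will divide their Bodipy volume by total Bodipy volume. I will do the same for LAMP-2-only, double-positive and unresolved structures, keeping each class separate.

Electron microscopy could support this by showing bilayers around endolysosomes and monolayers around droplets, though identifying the ADRP-ringed structures themselves would take immunolabeling.

The modelers will get the ADRP-positive, LAMP-2-negative share as their starting estimate, with the other shares listed beside it.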